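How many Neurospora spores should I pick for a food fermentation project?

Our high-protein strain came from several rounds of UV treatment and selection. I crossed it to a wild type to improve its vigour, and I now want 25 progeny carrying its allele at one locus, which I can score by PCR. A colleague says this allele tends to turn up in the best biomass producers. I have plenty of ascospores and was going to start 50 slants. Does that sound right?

Measure the allele's frequency in this cross before settling on a number. Fifty slants assumes that half the survivors carry it. Repeated UV treatment can leave translocations and harmful mutations, which kill some meiotic products and can make linked alleles scarce. Picking at random only samples the survivors fairly.

Your colleague's observation does not supply the frequency either. An allele can be commoner in good producers than in poor ones and still be a minority in both.

1. Store spare ascospores, then establish a pilot of 50–100 isolates. Activate and germinate them as usual, plate thinly, and take every germling from each plate you use, including the slow ones. Record the fraction that become established cultures.

2. Genotype all of them, regardless of biomass. Calculate the carrier fraction, p, and its 95% binomial interval. If you cannot run a pilot, budget for a pessimistic fraction.

3. Expect to type 25/p isolates on average. For about 95% assurance, find the smallest n for which np − 1.645√(np(1−p)) ≥ 24.5. If p were 0.30, that would mean about 83 on average and 108 for assurance, while your 50 slants would supply only about 15 carriers.

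4. Repeat the calculation at the lower confidence limit for a cautious budget. A limit of 0.21 would call for 157 isolates.

5. Divide by your establishment rate. At 80%, those 157 isolates require 197 germlings. Carriers from the pilot count toward your target, so you can recalculate for just the number still missing.

6. Genotype the main batch with both parents as controls, and compare the carrier fraction and its interval with your planning value.

Your cross may turn out to be close to 1:1, or skewed in either direction. The strain's history only tells you that the ratio needs checking, and a fraction borrowed from another parental pair cannot settle it.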